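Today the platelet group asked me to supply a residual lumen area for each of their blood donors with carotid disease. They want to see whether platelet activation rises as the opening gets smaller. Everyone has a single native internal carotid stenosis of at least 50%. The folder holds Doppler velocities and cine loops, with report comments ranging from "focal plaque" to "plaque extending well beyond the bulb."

"Focal" and "extending well beyond the bulb" tell me these lesions differ in length. From around 7 mm upward, extra length goes with higher velocity through an equally small opening. If I converted velocity straight to area, an association between platelets and extensive plaque could pass for one with tightness.

My first job is therefore to measure each whole narrowing in millimetres, on the diastolic frame that shows it longest. Velocity follows length over area, which gives me two estimates in mm²: 0.31 × length/(PSV − 2.02) and 0.12 × length/(EDV − 0.63). PSV and EDV are the highest peak-systolic and end-diastolic velocities in m/s, and must comfortably exceed those subtracted constants.

I'll remeasure discordant pairs, discard areas bigger than the healthy distal lumen, and mark lesions below 7 mm. Nearly occluded or heavily calcified vessels stay out.

The group should hear that these areas are crude and that not every lab finds this relationship. I'll have a colleague repeat my ultrasound lengths, which are an unvalidated substitute for angiographic ones, and test the estimates wherever donors have had intravascular ultrasound.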